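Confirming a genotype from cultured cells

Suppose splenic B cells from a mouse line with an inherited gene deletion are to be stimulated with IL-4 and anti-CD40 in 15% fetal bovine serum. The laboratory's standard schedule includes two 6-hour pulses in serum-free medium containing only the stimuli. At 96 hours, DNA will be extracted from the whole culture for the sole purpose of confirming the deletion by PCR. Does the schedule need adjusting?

No adjustment is needed. Such pulses matter when IgE is measured, because removing serum's glucocorticoid activity lowers IgE switching in these cells while nearly sparing IgG1. Each pulse then needs 2% B-27, or 100 ng/mL corticosterone or dexamethasone where protein is unwanted. An inherited deletion, however, is present whichever antibody class a cell expresses, so the proportion switching to IgE cannot alter the genotype. Keep the schedule, extract the DNA, and run the usual PCR with wild-type, known-deletion and no-template controls.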